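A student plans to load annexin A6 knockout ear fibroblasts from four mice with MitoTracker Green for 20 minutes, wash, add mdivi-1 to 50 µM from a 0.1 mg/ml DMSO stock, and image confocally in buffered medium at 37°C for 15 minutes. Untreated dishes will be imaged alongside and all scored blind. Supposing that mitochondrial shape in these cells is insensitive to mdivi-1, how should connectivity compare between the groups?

The comparison depends on what else goes into the dish with the drug. The usual short inhibitor treatment was worked out on cultured cells dosed from concentrated stocks, and it quietly assumes that the solvent ends up at around 0.1 to 0.5%. Your fibroblasts are suitable cells, but the stock needs checking.

Mdivi-1 has a molecular weight of about 353, so 0.1 mg/ml is only about 283 µM. Reaching 50 µM takes a 5.7-fold dilution, which leaves the cells in nearly 18% DMSO, or roughly 2.5 M. Solvent effects become a concern at around one or a few percent, and this exceeds even the 10% used for freezing cells. At 37°C, it will cause an abrupt osmotic shock and disturb membranes and the cytoskeleton within minutes. Cells are likely to retract and bleb, with mitochondria beading, swelling and possibly losing dye. The untreated dishes get none of this, and blind scoring cannot separate the solvent from the drug.

Imaging can also fragment MitoTracker-loaded mitochondria through phototoxicity. However, 15 minutes at modest laser power in warm, buffered medium is normally tolerated, and both groups share the exposure, so that should contribute little to a difference.

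Even with cells insensitive to mdivi-1, I would expect the treated dishes to show markedly lower connectivity than the untreated ones, with some cells too damaged to score. That would be a DMSO effect, and it would also mask any elongation in cells that did respond. Have the student make a 50 mM stock, about 17.7 mg/ml, and dilute it 1:1,000 into warm medium, mixing well and checking for precipitate. Give the controls the same 0.1% DMSO and the same handling. Under those conditions, insensitive cells should show the same connectivity in both groups.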